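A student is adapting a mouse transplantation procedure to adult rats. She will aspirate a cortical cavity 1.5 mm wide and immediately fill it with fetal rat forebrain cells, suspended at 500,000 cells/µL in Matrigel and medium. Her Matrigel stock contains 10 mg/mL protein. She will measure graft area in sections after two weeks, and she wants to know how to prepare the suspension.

**What is the usual choice, and its flaw?**
Half-strength Matrigel ensures firmness, but in mice even 1:2 or 1:3 Matrigel to medium can give irregular grafts with border gaps.

**What should she mix instead?**
She should start with one part cold Matrigel to four parts medium. At 2 mg/mL, below the customary 3-4, this can still set around densely packed cells in a cavity.

**Will that transfer to rats?**
That is uncertain, since laboratories' results are mixed. She should compare area and gaps at 1:3, 1:4 and 1:5. The last may give smaller but better-vascularized grafts.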